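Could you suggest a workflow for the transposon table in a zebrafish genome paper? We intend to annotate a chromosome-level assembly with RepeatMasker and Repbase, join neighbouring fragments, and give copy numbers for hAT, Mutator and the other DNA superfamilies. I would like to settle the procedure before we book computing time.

Check each family against its superfamily's transposase catalytic domain before counting its hits under that name. The zebrafish entries that Repbase presents as autonomous Mutators do not match transposases of Mutator-like elements (MULEs). Every hit inherits its entry's label, so even perfectly joined fragments could yield thousands of unsupported Mutator copies.

Translate the consensuses in all six frames and search them against trusted transposases from diverse MULEs, hAT, P and other groups. Run known MULEs, both intact and decayed, as controls, and keep controls and candidates out of the references. If the controls fail too, a non-match cannot discredit a label.

Accept a family as Mutator when its catalytic DDE domain matches MULEs best. For families without a transposase, first try to establish a clear link to a validated family through shared termini, backed by matching target site duplication length. Reassign anything that clearly belongs elsewhere.

Whether other superfamilies share the problem is unknown, so also examine the unverified families that dominate those rows. Then list leftover hits separately as unconfirmed, and enter "none confirmed" for Mutator if no family qualifies.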